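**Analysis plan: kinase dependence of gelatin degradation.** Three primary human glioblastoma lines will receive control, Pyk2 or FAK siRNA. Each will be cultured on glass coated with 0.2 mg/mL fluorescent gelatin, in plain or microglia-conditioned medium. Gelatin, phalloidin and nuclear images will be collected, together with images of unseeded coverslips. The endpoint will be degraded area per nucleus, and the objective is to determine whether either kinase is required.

Raw images from every condition will be reviewed before thresholding. In some primary human glioblastoma lines, Pyk2 siRNA causes tearing that a threshold counts as digestion, potentially obscuring inhibition. Tearing in those lines can look milder in microglia-conditioned medium, where Pyk2 siRNA still lowers measured degradation roughly tenfold or more. FAK knockdown does not appear to cause it.

Sharp gaps adjoining bright, bunched gelatin will be flagged. Without folds or tears, standard scoring will apply. Torn unseeded coverslips will prompt recoating.

For cell-associated damage, a blinded analyst will score several fields per condition with and without masks, using one threshold and nuclei from matching regions. As masking has not been validated, torn area and the fraction of cells excluded will be reported.

If conclusions agree, standard scores will stand, with tears noted. Otherwise, we will report both and repeat with the metalloprotease inhibitor GM6001. Provided control digestion is suppressed, persistent gaps will be excluded, while vanishing gaps will remain ambiguous. For dominant or ambiguous damage, we will first try shorter incubation throughout, confirming that stimulated controls still digest. Conditions that remain unresolved will be reported as unquantifiable.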